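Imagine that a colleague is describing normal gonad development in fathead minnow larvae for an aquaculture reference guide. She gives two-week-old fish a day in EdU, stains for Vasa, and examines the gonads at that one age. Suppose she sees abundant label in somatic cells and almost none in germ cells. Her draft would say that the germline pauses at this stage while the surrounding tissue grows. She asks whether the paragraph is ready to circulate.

The claim of a pause needs more support. Her somatic signal verifies delivery and detection, but leaves open whether a dividing germ cell would have labeled. Larval zebrafish can give this same picture while their germ cells multiply. Results differ between labs, and the problem may or may not extend to minnows, so she should check before interpreting the negative.

She should count germ cells through whole gonads of untreated siblings at ages bracketing the exposure. She should also stain unexposed fish for Vasa and phospho-histone H3, with tyramide amplification and a no-primary control, scoring signal that fills the nucleus. The positive fraction need not be as high as it can be in zebrafish. These checks cost much less than publishing a pause that does not exist.

If counts are flat and phospho-histone H3 is scarce, the pause may be real, and she should repeat the bath during clear growth to see whether germ cells label then. If numbers rise across her supposed pause, she should delete the claim and describe proliferation from the counts and phospho-histone H3.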